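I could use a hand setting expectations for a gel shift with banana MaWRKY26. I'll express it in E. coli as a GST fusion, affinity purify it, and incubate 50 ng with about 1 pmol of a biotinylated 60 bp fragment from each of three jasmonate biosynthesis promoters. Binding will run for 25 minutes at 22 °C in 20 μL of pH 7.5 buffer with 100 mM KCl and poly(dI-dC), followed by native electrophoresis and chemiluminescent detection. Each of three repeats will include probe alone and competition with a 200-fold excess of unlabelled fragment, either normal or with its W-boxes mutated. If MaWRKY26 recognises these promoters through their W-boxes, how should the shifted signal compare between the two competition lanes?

I'll check the amounts first. Assuming a fusion of roughly 80–90 kDa, 50 ng is about 0.6 pmol, or 30 nM, against 50 nM probe and 10 µM competitor. The normal competitor therefore overwhelms the protein and should take nearly all of it away from the labelled DNA.

Could GST itself cause the shift? It has no appreciable DNA affinity at these concentrations in 100 mM KCl with poly(dI-dC), and tag binding would not depend on W-boxes. The mutant competition already tests that dependence, so I don't see the tag changing the answer.

I also wonder about nonspecific competition, since 200 pmol of fragment is about 8 µg of DNA. That could dim the band somewhat, but erasing it would require the mutant fragment to bind within roughly a hundredfold of the normal one. With every TGAC core disrupted, I would expect useful discrimination to remain.

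For each promoter, I expect the shifted band to be faint or absent with normal competitor and clearly stronger with mutated competitor, approaching the uncompeted signal though perhaps somewhat below it. Probe alone should show no shift. That pattern would support W-box-dependent binding in vitro.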